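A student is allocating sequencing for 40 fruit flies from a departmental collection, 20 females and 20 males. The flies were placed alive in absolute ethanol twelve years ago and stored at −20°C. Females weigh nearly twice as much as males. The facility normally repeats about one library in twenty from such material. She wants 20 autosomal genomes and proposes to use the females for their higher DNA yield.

A library arises from whatever DNA survives between death and extraction. Write usable DNA as U = D × s × e, where D is the starting amount, s the surviving fraction and e the recovery efficiency.

With equal recovery, U(female)/U(male) = [D(female)/D(male)] × [s(female)/s(male)]. Females therefore yield more unless poorer survival cancels their head start.

That appears to happen in tiny, old, air-dried insects, perhaps because bigger bodies stay moist and decay longer. Females then give most weak libraries, while a 1 mg male can still give a good genome. Findings differ among laboratories, so this reversal may not be general.

These flies, however, entered absolute ethanol alive. It rapidly halted decay in both sexes, so the survival ratio should be near 1, leaving starting amount to decide.

She should use the females as proposed. Expected repeats equal count times failure rate, or 20 × 0.05 = 1. She can check preservation through insert length, mapped fraction and duplication in a shallow run, then sequence normally.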